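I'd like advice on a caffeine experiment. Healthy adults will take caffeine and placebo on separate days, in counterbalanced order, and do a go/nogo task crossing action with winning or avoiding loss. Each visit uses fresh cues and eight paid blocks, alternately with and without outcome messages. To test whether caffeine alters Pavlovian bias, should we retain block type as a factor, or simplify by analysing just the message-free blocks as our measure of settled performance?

Practice across visits would be most people's concern, but your counterbalancing keeps it from favouring either treatment.

I'd look instead at the assumption that behaviour without feedback is a neutral sample. Withdrawing information is an intervention too, and a treatment measured only under that intervention may be changing the reaction to it.

Your message-free score would contain the usual bias plus an increase associated with missing outcomes. If caffeine merely made people less hesitant when they couldn't see results, that increase might shrink, and you'd report weaker Pavlovian influence. Whether caffeine does so is unknown, and the simpler analysis couldn't tell you.

Keep block type in. Under placebo, predict a bias roughly 40% larger without messages, although the evidence for that size is slim. Pressing falls mainly for loss cues, and overall accuracy can rise even as the bias grows. Cross treatment with action, valence and block type, include centered block number, and look at all four accuracies under each treatment before interpreting any interaction. Since both caution and a loss of perceived control are candidates, collect control ratings and compare models in which go bias, Pavlovian weight or both differ between block types.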